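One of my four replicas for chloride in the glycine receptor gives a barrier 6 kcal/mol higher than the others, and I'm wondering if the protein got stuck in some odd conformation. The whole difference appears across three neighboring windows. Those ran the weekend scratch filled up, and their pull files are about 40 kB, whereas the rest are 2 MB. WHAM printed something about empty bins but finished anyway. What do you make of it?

The full disk almost certainly truncated those three pull files. They hold about 2% of the expected data, so WHAM joined the profile across a gap with little overlap, which can easily create a 6 kcal/mol step. Nothing here yet suggests an odd conformation.

1. Check the last timestamp in each pull file against its log, and look for write errors. Check everything else that ran that weekend too.
2. Recover or rerun the three windows. If the trajectories are complete, recalculate the coordinate using the original pull groups and reference. More likely they're truncated too, so restart from an intact checkpoint into new files, or rerun from the starting structures.
3. Plot the histograms after your usual equilibration cut, which may have removed nearly all the data in those short files. Each should now overlap both neighbors.
4. Repeat WHAM with the same settings as the other replicas. The empty-bin warning should disappear and the barrier should fall into line.

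Until then, leave this replica out of the average and record why. If the difference survives complete sampling, compare pore hydration and the 9′ leucine ring across replicas in those windows.

It's worth making your analysis script stop whenever a window has too few samples, since WHAM will often finish regardless.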